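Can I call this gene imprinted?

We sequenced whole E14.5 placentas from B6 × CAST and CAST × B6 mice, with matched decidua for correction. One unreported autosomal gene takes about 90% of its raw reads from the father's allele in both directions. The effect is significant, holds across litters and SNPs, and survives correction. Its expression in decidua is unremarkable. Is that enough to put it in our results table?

Yes, list it as a paternally expressed imprinted gene at this stage. Placental calls need extra proof when the favored allele is the mother's, because maternal cells stuck to invading trophoblast express genes that bulk decidua underrepresents, and the correction leaves their reads behind. Your gene favors the father's allele, even before correction. The mother's cells cannot supply that allele, so any carryover would only weaken your signal. The reciprocal crosses already address strain effects, and you can apply your normal significance and effect-size criteria.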